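A neuroscientist would naturally assume that a lower estimate of how strongly activity propagates means a different kind of brain. But with calcium imaging, which follows a fixed set of cells in slow frames, the estimate also sinks when few neurons are recorded. Whenever a score has a second input, that input alone can separate two groups.

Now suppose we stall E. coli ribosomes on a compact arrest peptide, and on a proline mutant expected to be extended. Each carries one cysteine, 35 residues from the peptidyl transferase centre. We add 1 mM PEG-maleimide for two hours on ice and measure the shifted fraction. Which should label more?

We are again comparing a score with two inputs, and either can decide the ranking. Burial is what we want, as propagation was. Our neuron count is the plateau, the labelling each construct reaches outside the tunnel.

No analogy gives you the direction, but for this peptide it is known. Position 35 is already exposed, and wild type plateaus at 40–50%, extended variants near 25%, possibly through shielding outside the ribosome. Expect the mutant to label less, and so to look more compact.

You can equalise neuron counts by discarding cells, but a plateau must be measured. Scan cysteines from 45 inward to 20 in steps of five, divide by each construct's own plateau, and find where the ratio crosses one half. The chain with more protected residues is the more compact.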